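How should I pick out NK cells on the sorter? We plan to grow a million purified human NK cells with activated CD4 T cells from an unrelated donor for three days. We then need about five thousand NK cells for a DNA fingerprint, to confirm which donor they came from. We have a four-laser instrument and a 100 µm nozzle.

**Best answer:** You'll be defining cells by markers in a setting where other cells can share them. Embryonic chick retina shows the danger, since a traditional ganglion cell marker there also labels precursors of other neurons. In your wells, some NK cells will probably acquire CD3 and be rejected as T cells.

That misleads only if the answer depends on how many NK cells you keep, or which ones. A donor's fingerprint is the same in the retained and rejected cells, and you need only a tiny share of the culture. Sort live, single, CD3-negative, CD56-positive cells in purity mode, and extract the DNA as usual.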